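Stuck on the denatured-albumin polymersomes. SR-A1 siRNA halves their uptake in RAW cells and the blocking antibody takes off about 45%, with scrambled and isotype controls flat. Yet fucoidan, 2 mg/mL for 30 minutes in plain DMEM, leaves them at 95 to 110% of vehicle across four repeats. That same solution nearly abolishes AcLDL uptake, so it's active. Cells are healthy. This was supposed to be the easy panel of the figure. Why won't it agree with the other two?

My best bet is that fucoidan is blocking SR-A1 while also promoting uptake, cancelling the inhibition. Around your dose, it can increase uptake of even bare PEGylated polymersomes in serum-free RAW cells. The mechanism is uncertain, but it could cluster receptors, coat or cluster the particles, or stimulate macropinocytosis.

The other candidate is that denatured albumin binds SR-A1 differently from AcLDL, or with enough avidity to resist competition. Your control only shows that fucoidan competes with AcLDL. Washing it out before adding particles would make this worse.

Run bare and coated polymersomes side by side and compare their background-subtracted fucoidan/vehicle ratios. If bare uptake rises while coated stays flat, masked blockade is likely. Show both, since the boost may differ between them.

Titrate 0, 10, 30, 100, 300 and 2,000 µg/mL in scrambled and knockdown cells, keeping it present during a 30 to 60 minute uptake. Increased uptake in knockdown cells also points to opposing effects. Typical blocking doses are 50 to 100 µg/mL, but your particles may need saturation, so lowering the dose may not help. If all curves are flat, try fivefold fewer polymersomes to favour competition. Also compare size and zeta potential with and without fucoidan, since a shift suggests it interacts with the particles.

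On the same plate, run poly(I) at 50 to 100 µg/mL against poly(C), which may give you a replacement panel, though inhibition can be weak. If neither polyanion competes, report the uptake as SR-A1 dependent with no net fucoidan inhibition, with the bare and AcLDL controls alongside. Your siRNA and antibody results still stand.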